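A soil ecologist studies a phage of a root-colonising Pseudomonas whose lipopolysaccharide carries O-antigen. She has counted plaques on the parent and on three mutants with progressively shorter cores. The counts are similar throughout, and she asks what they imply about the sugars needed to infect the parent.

Plaques appear whenever any entry route works. O-antigen hangs from the core, so truncation removes both and may uncover a protein. Thus, closing a sugar route while opening a protein route can leave counts unchanged.

To separate these effects, hold O-antigen constant. Delete a core side branch, if this species permits it, and verify an unchanged ladder by silver staining. Calculate mutant titre divided by parent titre, and measure adsorption on every strain, including sensitive ones. Resistance reversed by complementation shows that the parent's route needs that branch. Continued sensitivity clears only that branch.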